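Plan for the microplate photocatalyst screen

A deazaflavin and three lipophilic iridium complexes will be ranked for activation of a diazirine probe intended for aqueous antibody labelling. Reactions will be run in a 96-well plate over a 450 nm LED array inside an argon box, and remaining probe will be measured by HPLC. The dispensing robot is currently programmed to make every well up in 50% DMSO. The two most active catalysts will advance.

The dispensing program will be changed to make solvent a factor. In DMSO-rich wells, photoexcited deazaflavin generates dimethyl sulfone from the solvent and is destroyed more rapidly. This happens before injection, so HPLC would faithfully record an unfairly low activity.

Every catalyst will be plated at 10 µM with 100 µM probe in two deoxygenated media: PBS at pH 7.4 containing 2% DMSO from stocks, and 50% DMSO. Wells will be sampled at 1, 2, 5 and 15 minutes, alongside a covered plate. An internal standard will be added afterwards. Percent conversion equals 100 × (1 − R/R₀), taking R as the probe-to-standard peak area ratio and R₀ as its covered counterpart.

Deazaflavin will be judged on its buffer wells. The mixed solvent will show what the iridium complexes can do when dissolved, but buffer performance will count most towards advancement. Because the penalty's size is poorly established, we will estimate it from the paired wells and check plateaus for lost catalyst absorbance. Finalists must then label antibody in aerated buffer.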